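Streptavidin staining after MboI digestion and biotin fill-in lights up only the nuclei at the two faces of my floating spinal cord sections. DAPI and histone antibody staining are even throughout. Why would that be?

Most likely your sections are too thick, so MboI, or possibly Klenow, only reaches the outer nuclei. MboI can digest fixed sections poorly above about 10 µm. Even histone staining shows that antibodies get in, but enzymes can bind DNA near the surface or lose activity before reaching the center.

To find the limiting step:

- Recut a labeled section crosswise and stain the exposed face. If the center lights up, streptavidin was limiting, so stain longer with more.
- If it stays dark, repeat only the fill-in on a recut piece. Central signal then implicates Klenow, while none points to MboI.

For either enzyme, use 8 to 10 µm sections, fixing in 1% PFA for four hours at 17°C for strength. Permeabilize longer (1.2% SDS for an hour at 65°C, then Triton), and presoak in cold reaction mix before warming to 37°C. The cutoff in cord may differ, so recheck the staining. Failing that, dissect and isolate nuclei, since libraries from your current sections would probably represent mostly surface cells.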